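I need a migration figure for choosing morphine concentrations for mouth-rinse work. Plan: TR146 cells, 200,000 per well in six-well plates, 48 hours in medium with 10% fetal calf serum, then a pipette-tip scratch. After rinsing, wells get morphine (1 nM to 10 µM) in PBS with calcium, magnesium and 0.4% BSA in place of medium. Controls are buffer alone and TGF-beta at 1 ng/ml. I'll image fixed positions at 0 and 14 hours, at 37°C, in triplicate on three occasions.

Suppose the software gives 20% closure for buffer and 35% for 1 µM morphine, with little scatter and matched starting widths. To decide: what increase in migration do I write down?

Write down a 75% increase in gap closure over buffer, or 1.75-fold, at 1 µM morphine over 14 hours. Put the raw values beside it: 35% versus 20%, a difference of 15 percentage points.

The relative increase is (35 − 20)/20. Because starting widths match, the same ratio applies to the average distance the edges advanced. For illustration, in a 600 µm scratch, each edge would move 60 µm in buffer and 105 µm with morphine.

Scratches can also fill by cell division, so could morphine simply be making more cells? It would have to cause substantial extra division within 14 hours, in a buffer with no serum or free amino acids. These cells need roughly a day or more to double even in complete medium. Some already late in the cycle will finish dividing, but they will do so in both groups. Extra division is therefore very unlikely to explain the difference, and the closure can reasonably be read as migration.

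For the figure, average the triplicates within each occasion and show the mean and spread of the three occasions (n = 3). Plot closure against log morphine concentration, with buffer and TGF-beta alongside. Carry 1 µM forward as an active concentration for the rinse work, and use the rest of the curve to find the lowest concentration giving a similar response.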